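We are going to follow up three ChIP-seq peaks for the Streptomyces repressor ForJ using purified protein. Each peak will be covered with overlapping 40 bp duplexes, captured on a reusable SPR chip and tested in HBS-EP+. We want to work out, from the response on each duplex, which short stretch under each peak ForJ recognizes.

Each reference-subtracted response combines site-specific binding with any signal that arises regardless of sequence. A site is visible only when the first stands out from the second. Oxidized ForJ gives very strong responses on every tile, so that contrast disappears, and scaling for DNA loading cannot restore it. HBS-EP+ contains nothing to keep the protein reduced, and ForJ's specific sites appear only with reductant.

It follows that the buffer must change before the measurement. Supplement running and dilution buffers with fresh 1 mM DTT, screen the tiles, and align the positives to place the site within each peak.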